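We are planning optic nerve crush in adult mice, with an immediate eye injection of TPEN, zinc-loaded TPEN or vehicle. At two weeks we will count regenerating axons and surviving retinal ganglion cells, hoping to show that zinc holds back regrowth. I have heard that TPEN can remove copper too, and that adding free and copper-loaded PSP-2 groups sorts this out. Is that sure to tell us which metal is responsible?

It is the design to try first, but it is not sure to give you a single metal.

The weakness in your present plan is real. In aerated, zinc-free buffer, TPEN strips nearly all Cu(I) from bathocuproine disulfonate within minutes, because oxygen converts the bound metal to a much more stable Cu(II) complex. Equimolar zinc blocks capture over that time, most likely by being slow to vacate the chelator. An inactive zinc-loaded group therefore cannot distinguish the metals. TPEN also lowers copper and manganese in copper-loaded fibroblasts.

Retina could behave differently, since low oxygen and free zinc both limit capture in buffer. Before committing the full cohort, measure retinal copper, manganese and zinc in a pilot by inductively coupled plasma mass spectrometry. This reports total rather than mobile metal, but you should not trust a negative PSP-2 result without evidence that copper fell.

Then inject immediately after crush with vehicle, 100 µM TPEN, 50 µM PSP-2, or 50 µM PSP-2 preloaded with equimolar Cu(I). PSP-2 crosses membranes and is selective for Cu(I). Keep zinc-loaded TPEN if you want to know whether regrowth requires unoccupied chelator.

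Both free chelators promote axon regeneration after this injury. Copper is the likelier route for TPEN, with room left for a separate zinc effect.

Count ganglion cells in every group. Free PSP-2 gives about the same survival as vehicle, but fewer cells survive with the loaded form than with the free one, so that control might have effects of its own. If survival drops in your loaded group, poor regrowth there is weaker evidence for copper.

If free PSP-2 matches TPEN and the loaded form is inactive and nontoxic, pursue copper. Name zinc only after checking copper and manganese and obtaining independent evidence, such as from manipulating a zinc transporter.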